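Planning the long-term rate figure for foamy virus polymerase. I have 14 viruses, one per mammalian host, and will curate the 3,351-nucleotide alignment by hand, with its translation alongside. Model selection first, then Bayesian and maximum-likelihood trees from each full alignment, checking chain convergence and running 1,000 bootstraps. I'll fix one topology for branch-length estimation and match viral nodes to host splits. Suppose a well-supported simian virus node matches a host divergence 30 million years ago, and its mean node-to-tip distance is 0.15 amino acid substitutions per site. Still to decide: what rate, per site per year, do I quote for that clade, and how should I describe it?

Fixing one topology assumes that polymerase has a single history, which recombination could break. However, foamy viruses recombine mainly within a host species, and with one virus per host such exchanges barely affect these deep distances. Serious distortion would need substantial exchange between long-separated lineages, and a well-supported node matching the host split gives no reason to suspect that.

The node-to-tip distance covers one lineage, so no halving is needed: 0.15 / 30 million years = 5 × 10⁻⁹ amino acid substitutions per site per year. I'll describe this as the clade's long-term average polymerase rate, calibrated by assuming co-speciation, with an interval reflecting uncertainty in branch lengths and host date.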